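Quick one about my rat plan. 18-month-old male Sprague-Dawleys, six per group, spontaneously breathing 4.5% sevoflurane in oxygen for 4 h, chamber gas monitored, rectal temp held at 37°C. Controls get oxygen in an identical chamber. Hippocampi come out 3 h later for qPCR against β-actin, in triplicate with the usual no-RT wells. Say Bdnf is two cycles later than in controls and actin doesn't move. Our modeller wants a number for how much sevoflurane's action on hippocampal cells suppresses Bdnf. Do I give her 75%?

Your arithmetic works: two cycles at near-perfect efficiency, with steady actin, means about a quarter as much transcript. What matters is what else differed between the groups.

Start with the sevoflurane, which also depresses breathing and circulation. For rats this old, 4.5% is roughly twice the minimum alveolar concentration, and they will breathe it unassisted for four hours. I would expect substantial carbon dioxide retention, acidosis and low blood pressure, and you may lose animals. Those disturbances can change hippocampal perfusion, neuronal activity and stress signalling, all of which bear on Bdnf. Its transcript responds over hours, so three hours of recovery won't reliably erase them. They would only need to contribute one of your two cycles to turn 75% into 50%, which is quite plausible at this depth.

Then there is the oxygen. Both groups get it, so its own effect should largely cancel, but it also keeps a badly hypoventilating rat pink and well saturated. Chamber monitoring tells you what is available to breathe, and says little about arterial carbon dioxide. Warming deals with hypothermia, but corrects neither ventilation nor pressure. The chamber and handling are shared, and any mild stress in awake controls is a smaller concern.

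So don't give her 75% as sevoflurane's action on hippocampal cells. Give it as the fall in hippocampal Bdnf mRNA three hours after this whole anaesthetic regimen, with the direct share unknown. To get closer, repeat with intubated, ventilated rats, keeping arterial gases, pH and pressure normal, and ideally add a lower concentration. Blood gases and pressure in a few rats on the present protocol would show how disturbed they are. Even the supported animals will include the effect of silencing the wider brain, so if her parameter is strictly local, she needs slices or cultured neurons exposed at controlled pH and oxygen.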